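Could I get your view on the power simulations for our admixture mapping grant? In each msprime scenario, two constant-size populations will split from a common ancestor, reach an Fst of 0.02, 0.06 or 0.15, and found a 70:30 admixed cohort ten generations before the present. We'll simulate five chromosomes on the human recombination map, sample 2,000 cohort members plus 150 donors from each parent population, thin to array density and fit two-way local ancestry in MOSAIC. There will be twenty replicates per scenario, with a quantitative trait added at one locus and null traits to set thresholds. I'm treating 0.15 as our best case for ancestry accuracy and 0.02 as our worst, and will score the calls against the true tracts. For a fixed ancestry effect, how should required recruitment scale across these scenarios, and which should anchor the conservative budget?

For a fixed effect per ancestry copy, recruitment should scale roughly as 1/r², where r is the correlation between inferred and true ancestry dosage. The 70:30 mixture and ten generations give every scenario the same ancestry variance and tract lengths, so Fst matters through calling accuracy. Illustrative r² values of 0.95, 0.85 and 0.65 would require about 2,100, 2,350 and 3,100 people to match 2,000 perfectly called ones.

Fst alone won't set that accuracy, though. MOSAIC copies haplotypes, so much depends on whether 150 donors contain close matches to the cohort's ancestors. Fst reflects roughly split time divided by population size, and small populations reach 0.02 quickly while retaining long, distinctive haplotypes that your panel would cover well. Large or recently expanded populations at the same Fst offer far fewer close matches. Your three scenarios could therefore look surprisingly alike, with even the worst being optimistic. I expect your ordering to hold if population size is shared and only split time varies, but I'm much less sure of the gaps.

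Array thinning should leave plenty of markers on tracts of ten centimorgans or more, and twenty replicates should estimate r² adequately, although they give only coarse direct estimates of power. Five chromosomes are likewise enough for accuracy, but their null threshold would be too lenient for a whole genome and would understate recruitment everywhere.

Anchor the budget on Fst 0.02, rerun with recent growth to large parental sizes, the split time retuned to preserve Fst, and the same 150 donors. Calculate the sample needed under perfect calls at a threshold extrapolated to the full genetic map, then divide by that run's r², or by a lower value if another scenario unexpectedly produces one.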